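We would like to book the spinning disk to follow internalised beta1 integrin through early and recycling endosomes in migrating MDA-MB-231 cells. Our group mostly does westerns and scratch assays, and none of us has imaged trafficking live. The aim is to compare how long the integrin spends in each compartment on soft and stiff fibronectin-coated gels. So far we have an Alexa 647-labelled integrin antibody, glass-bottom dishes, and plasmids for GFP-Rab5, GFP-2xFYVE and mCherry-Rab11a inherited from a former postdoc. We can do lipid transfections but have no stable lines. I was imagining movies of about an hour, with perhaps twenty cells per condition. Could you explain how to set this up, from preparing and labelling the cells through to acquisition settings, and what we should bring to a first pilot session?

Start on fibronectin-coated glass, then move to gels. Use GFP-Rab5 with mCherry-Rab11a, leaving out 2xFYVE, which masks PI3P and, even in dim cells, may disperse the Rab11 compartment you want to measure. Transfect about 0.25 µg of each Rab plasmid per 35 mm dish the day before, and choose dim cells without swollen endosomes.

Check that your antibody neither blocks nor activates beta1 (K20 is the usual neutral clone). Label at 5 µg/ml for 20 to 30 minutes on ice, wash, and add warm phenol red-free medium on the microscope, marking time zero. If chilling makes cells retract, pulse for 5 minutes at 37°C.

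Image at 37°C with CO2 and focus lock, using a 60x water or silicone objective. Begin with low laser power, 100 ms exposures and five to seven planes 0.7 µm apart, every minute for an hour, at four or five positions. Measuring integrin overlap with each Rab gives population transit times. Tracking individual endosomes needs short movies at 1 to 2 frames per second.

For the comparison, try roughly 1 and 25 kPa gels, under 100 µm thick so you can focus through them, and collect your twenty cells per condition across at least three experiments.

Bring two double-transfected dishes, single-colour and unlabelled controls, one trial gel, medium, antibody and its datasheet. Book three hours with facility help.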